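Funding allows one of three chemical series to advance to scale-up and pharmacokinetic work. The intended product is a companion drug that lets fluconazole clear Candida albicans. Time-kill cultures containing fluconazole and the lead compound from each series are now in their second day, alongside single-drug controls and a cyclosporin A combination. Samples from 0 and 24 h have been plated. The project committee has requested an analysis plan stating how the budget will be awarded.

The award will depend on viable counts at 72 h. An early lead is an unsafe basis for months of chemistry, because fluconazole combinations that look alike after one day can diverge into regrowth and continued suppression. Scoring speed against cyclosporin A would not help, since that reference can itself permit recovery.

All cultures will therefore be sampled again at 48 and 72 h. We will plate washed cells without drug, covering a broad dilution range and including 100 µl undiluted.

Each lead will be scored as log₁₀(initial count ÷ 72 h count). The highest scorer will advance provided it reaches three logs. Any climb from its lowest count that exceeds replicate variation will prompt a longer run before money is committed. Leads below detection will be considered equal and retested at lower doses or with larger plated volumes. The choice will then be confirmed by spotting a 72 h dose matrix onto drug-free agar.

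Late behavior is documented for few conditions, so our own curves will govern. Blank plates establish neither sterility nor efficacy in animals, where poor bioavailability could defeat the winner.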